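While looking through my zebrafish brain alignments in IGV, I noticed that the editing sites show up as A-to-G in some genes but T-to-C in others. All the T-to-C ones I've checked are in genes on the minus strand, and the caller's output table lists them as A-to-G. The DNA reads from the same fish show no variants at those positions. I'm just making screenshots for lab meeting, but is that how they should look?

Yes, that's exactly how they should look. IGV shows bases relative to the reference plus strand, so an A-to-G edit in a minus-strand transcript appears as T-to-C, while your caller reports it in the transcript's orientation. The clean DNA reads support these being real edits.

For the screenshots, keep the gene track visible so people can see the strand, put the DNA track under the RNA, and caption the T-to-C examples "A-to-G on the transcript (minus-strand gene)".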